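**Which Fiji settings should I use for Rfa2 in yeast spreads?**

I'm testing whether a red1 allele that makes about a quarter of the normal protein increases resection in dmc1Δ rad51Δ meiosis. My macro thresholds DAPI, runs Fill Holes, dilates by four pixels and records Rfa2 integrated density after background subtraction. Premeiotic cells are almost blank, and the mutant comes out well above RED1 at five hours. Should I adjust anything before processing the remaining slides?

**Best answer**

Remove Fill Holes and the dilation first. Meiotic spreads can contain large RPA clumps in DAPI-poor pockets, and both operations pull them into your measurement. Clumps get more common as Red1 goes down, yet they are also frequent in rad50S, where breaks are never resected. Your mutant could therefore gain brightness without gaining resected DNA. Background subtraction won't remove them, and blank premeiotic cells say nothing about aggregates that need meiosis or breaks.

Here is how I would rebuild the workflow:

1. Prepare rad50S strains with each RED1 allele and stain everything together.
2. Add Zip1 staining and take positive nuclei. Check spindle separation and sample earlier if necessary, because your mutant won't hold its arrest.
3. Save two selections per nucleus: the whole spread and the chromatin with its gaps intact.
4. Use the rad50S images to pick a minimum area and maximum DAPI level for clumps. Apply these with genotypes hidden. Filtering on brightness could throw out hyper-resected tracks.
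5. Count the proportion of nuclei with clumps, using 100 or more per strain. Keep those nuclei, or you will select different cells from each genotype.
6. On chromatin outside clumps, calculate RawIntDen − (pixel count × background per pixel).
7. Divide clump intensity by whole-spread intensity, both background-subtracted. There is no established figure for this contamination, so you need your own.

This masking is a precaution that hasn't been validated as a resection assay. If rad50S stays well above baseline, or reasonable threshold changes erase your difference, don't infer resection from the pictures.

Either way, run a hotspot Southern. Extensive resection knocks out restriction sites, giving bands above the parental one. Take their fraction of the lane, subtract time zero, and measure break levels separately. Low Red1 really can lengthen tracts, but the clumps push the same way, so a matching trend won't vindicate your macro.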